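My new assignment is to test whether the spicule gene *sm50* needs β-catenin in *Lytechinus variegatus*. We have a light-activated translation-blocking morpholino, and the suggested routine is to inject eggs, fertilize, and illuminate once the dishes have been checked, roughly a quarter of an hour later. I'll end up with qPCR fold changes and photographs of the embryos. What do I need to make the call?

I need eggs given plain morpholino before fertilization. In *Paracentrotus lividus*, that removes skeletogenic expression, whereas release shortly after fertilization leaves nearly normal levels despite animalizing most embryos.

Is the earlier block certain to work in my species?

No. Neither result is established here, so I'll compare both timings with controls and check that the early block removes *tbr* and *foxA*. If *sm50* goes too, it's dependent. I'll call it independent only if its level and in situ pattern survive that verified block unchanged.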